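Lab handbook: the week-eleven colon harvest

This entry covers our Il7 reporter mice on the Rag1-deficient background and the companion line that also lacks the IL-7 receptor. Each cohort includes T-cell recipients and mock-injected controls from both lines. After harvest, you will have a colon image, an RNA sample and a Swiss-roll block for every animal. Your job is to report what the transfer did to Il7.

1. Record light as total organ output. Expect a fall in receptor-competent recipients, because T cells consume the IL-7 that sustained their excess epithelium.
2. Score crypt height, producers per crypt and Ki67. Images alone cannot distinguish fewer cells from less active cells.
3. Measure Il7/β-actin, and do not reject a modest rise in a dim colon. Lost epithelium takes both transcripts with it and largely cancels out, while IL-7 consumption apparently lifts receptor-dependent repression of Il7.
4. Divide the light fold change by the producer-number fold change from the same harvest. This approximates activity per cell and should point the same way as qPCR.
5. Examine the receptor-deficient line to test feedback. It should lack hyperplasia, start with higher Il7 mRNA and be unaffected by transfer. Receptor-competent recipients should approach its level.
6. Flag inflamed sections, because leukocyte RNA dilutes the ratio.
7. Verify directions and effect sizes in each cohort. Outside results are mixed, and antibiotic-treated animals have less hyperplasia to reverse.
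8. Make no claim about available IL-7 protein, because neither assay measures it.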